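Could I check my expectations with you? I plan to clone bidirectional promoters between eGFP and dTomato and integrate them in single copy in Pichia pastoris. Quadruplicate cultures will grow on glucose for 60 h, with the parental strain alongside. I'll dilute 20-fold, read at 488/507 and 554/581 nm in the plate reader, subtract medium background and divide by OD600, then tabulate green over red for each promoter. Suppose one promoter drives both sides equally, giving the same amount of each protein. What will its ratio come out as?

Equal amounts of protein suggest a ratio of one, but the reader measures light. Each signal also depends on absorption, quantum yield, maturation, lamp output, bandwidth, detector sensitivity and gain. Dividing by OD600 corrects none of these, because it cancels from the ratio.

A balanced promoter could therefore be labelled as biased while the quadruplicates agree, the blanks are clean and the parental strain is dim. None of those controls shows how much green signal corresponds to a given red signal. The mismatch would need to be within roughly 10 to 20% to be ignored, and there is no reason to expect that. Per chain, eGFP is roughly 0.7 times as bright as dTomato, and optics and gain can shift the ratio severalfold in either direction.

Yeast autofluorescence, particularly from flavins, adds green signal that a medium blank misses. This should be minor for strong promoters but can dominate weak ones, so the parental signal per OD should be subtracted in each channel.

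The ratio will thus be a reporter- and instrument-specific constant that cannot be predicted from these details and will equal one only by coincidence. To measure it, express each reporter from the same promoter, in single copy at the same locus, using identical growth conditions and fixed reader settings. Divide every green-to-red ratio by the ratio from those reference strains, and confirm key promoters by reversing their orientation. Only after that correction should a balanced promoter read about one.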